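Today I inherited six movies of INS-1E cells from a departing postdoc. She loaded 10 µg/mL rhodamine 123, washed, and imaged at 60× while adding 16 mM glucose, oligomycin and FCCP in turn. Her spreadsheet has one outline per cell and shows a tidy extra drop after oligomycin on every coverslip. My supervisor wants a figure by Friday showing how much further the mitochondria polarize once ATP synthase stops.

Before plotting that drop, I need to know which compartment lost the light. Her outlines include mitochondria, which outshine the cytosol at least tenfold. Quenching supposedly fixes their brightness, but oligomycin can dim them, and a few percent would be enough to fake a substantial hyperpolarization. It would do so on every coverslip, even with a healthy FCCP response.

So I am going back to the raw movies to read cytosolic dye from the nuclei. I will apply a spatial high-pass filter, take the maximum projection across all frames, and draw nuclear regions wherever no mitochondrion ever appears. Then I will measure those regions in the unfiltered frames, subtract background, divide by baseline, and check that FCCP raises them.

The figure gets three traces: nuclear, filtered mitochondrial and whole-cell. If the nuclei fall after oligomycin, I can report hyperpolarization semiquantitatively. If only the other two fall, her drop cannot support the claim. Should my supervisor want millivolts, we will need a calibrated, nonquenching TMRM experiment.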